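Metabolite profiling can be used to find natural molecules that mimic a drug. Investigators usually shortlist whatever increases most in treated cells. Yet the active molecule may decrease there, possibly because the cells export it into a medium that dilutes it beyond easy detection.

Microbiologists rank bacteria by how many survive inside macrophages, while an antibiotic kills any outside. A strain that frequently escapes alive dies in the medium, and the macrophages get the credit for clearing it.

Both methods inspect the contents of a cell and overlook what has left.

**Exercise**

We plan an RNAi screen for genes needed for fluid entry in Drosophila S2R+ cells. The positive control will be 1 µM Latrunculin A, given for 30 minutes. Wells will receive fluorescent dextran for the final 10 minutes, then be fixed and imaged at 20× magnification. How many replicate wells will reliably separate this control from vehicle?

**Solution**

A replicate calculation needs an effect size, and this one would come from accumulated material. When groups lose material at different speeds, their contents no longer track their intake. Dextran corresponds to the metabolite or the bacteria, and its release to their departure. Here, though, the treatment slows departure, so the control will look too bright. Extra wells would only measure a misleadingly small difference more precisely, and a working control might be rejected.

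Fix the timing first. S2R+ cells release about 40% of preloaded dextran within 5 minutes. Latrunculin A inhibits that release as well as entry, masking a defect that exceeds 50% at 1 minute.

Pilot a 1-minute pulse of 1–2 mg/mL dextran, timing wells individually, and calculate replicates from that difference and its scatter. Measure efflux separately before interpreting any null: load untreated cells for 2 hours, wash, and sample repeatedly during the first 5 minutes in drug or vehicle.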